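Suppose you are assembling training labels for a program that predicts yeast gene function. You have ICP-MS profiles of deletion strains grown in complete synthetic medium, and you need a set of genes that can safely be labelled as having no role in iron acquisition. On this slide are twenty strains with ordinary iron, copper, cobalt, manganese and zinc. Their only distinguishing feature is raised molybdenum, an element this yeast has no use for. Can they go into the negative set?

Labelling them negative could teach your program to reject real iron-uptake genes. Well-fed yeast with broken high-affinity uptake can look exactly like this. Read that molybdenum first as possible iron shortage, including shortage caused by inadequate copper, and second as mitochondrial trouble. Withhold all twenty, along with any strain low in iron or copper, because uptake mutants can show those changes too. Then test chelator sensitivity, rescue by either metal, and glycerol growth. The molybdenum-only signature has slim support, all from synthetic medium, so check where FET3 and FTR1 deletions fall in your own data.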